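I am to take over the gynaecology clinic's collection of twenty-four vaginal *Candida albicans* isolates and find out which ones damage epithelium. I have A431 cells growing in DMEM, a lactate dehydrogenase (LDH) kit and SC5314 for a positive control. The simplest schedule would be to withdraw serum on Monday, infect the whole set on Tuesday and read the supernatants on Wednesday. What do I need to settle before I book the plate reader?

I must choose the infection medium first. Vaginal isolates can filament poorly in shaken, serum-free DMEM while SC5314 makes hyphae, so mine might look harmless beside a working control. Most filament in buffered RPMI-1640.

If my cells tolerate it, I'll start with serum-free, phenol red-free RPMI, add one yeast per 100 cells and read LDH at 24 hours. RPMI isn't proven better for damage, so I'll pilot five isolates and SC5314 in both media, including a higher dose and each medium's uninfected and lysed controls. If isolate damage appears only in RPMI, I'll use that throughout.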